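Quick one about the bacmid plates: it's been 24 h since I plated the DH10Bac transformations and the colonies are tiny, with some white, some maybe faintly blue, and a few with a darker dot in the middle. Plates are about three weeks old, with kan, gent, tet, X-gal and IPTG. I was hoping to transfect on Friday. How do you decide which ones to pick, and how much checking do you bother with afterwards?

Don't pick yet. At 24 h the colour isn't reliable, so give them a full 48 h at 37 °C, then a few hours in the fridge if the blue is still faint. Choose large, well-isolated, completely white colonies, checking against both light and dark backgrounds. Skip those with a dark centre, as they're probably mixed or untransposed. Three-week-old plates are usually fine if kept cold and dark, but if nothing turns properly blue, don't trust the whites until you've restreaked on fresh ones.

I'd take three or four whites per construct, streak them on fresh plates alongside a blue control, and start 3 to 5 ml cultures from the same colonies in kanamycin (50 µg/ml), gentamicin (7 µg/ml) and tetracycline (10 µg/ml). That way the restreak costs little time, and you just discard any prep whose streak shows blue. Prepare the bacmid by alkaline lysis and isopropanol precipitation, avoiding ordinary miniprep columns and vortexing because it shears easily. Don't overdry the pellet, and keep the DNA at 4 °C for the week.

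The one check I'd always do is PCR with M13 forward and reverse primers. Empty bacmid gives about 300 bp, whereas pFastBac1 recombinants give about 2.3 kb plus your insert (about 2.6 kb plus inserts for Dual). Both bands together mean a mixed clone that needs restreaking, since empty virus can take over during amplification. For long inserts, pair one M13 primer with a gene-specific primer, but still run the M13 pair to look for the empty band. If the donor plasmid was sequenced, I wouldn't sequence the bacmid.

Friday works if you pick by Wednesday, prep and PCR on Thursday, and read the streaks on Friday morning. Picking on Thursday is tight but possible if you rely on the PCR. Transfect two independent clones, using about 1 to 2 µg per well of a six-well plate, and check expression before scaling up.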